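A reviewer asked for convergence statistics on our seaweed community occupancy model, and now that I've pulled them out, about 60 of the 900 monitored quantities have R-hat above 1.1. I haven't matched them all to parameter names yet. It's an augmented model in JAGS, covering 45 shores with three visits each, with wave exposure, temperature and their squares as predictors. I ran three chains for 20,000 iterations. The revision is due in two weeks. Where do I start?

Start by matching those 60 values to their names, because the pattern determines the fix. My best bet is slow mixing of the species coefficients and their community standard deviations, since four slopes per species is a lot for 45 shores. Two weeks should be enough.

With jagsUI, use s <- fit$summary and then s[which(s[, "Rhat"] > 1.1), ]. Plot traces for the worst few and all the community parameters, then work through these possibilities.

1. If slopes wander slowly but the chains overlap, check that you centred and scaled both predictors before squaring them. Then run about 100,000 iterations, discarding 20,000, with chains in parallel.

2. If a community standard deviation sticks near zero and drags its species coefficients along, use a non-centred form, writing each coefficient as the mean plus the standard deviation times a standard normal variable. Quadratic terms are likely candidates.

3. If total richness, omega and the mean intercepts drift together, rare species are poorly constrained. Replace very vague priors with something like a normal with standard deviation 1.5 for community means (precision 0.44 in JAGS) and half-normals for standard deviations. Add all-zero histories if richness reaches the ceiling. If it keeps following the ceiling, the total is poorly identified.

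4. If only nearly constant quantities such as 0/1 occupancy states are flagged, R-hat is unreliable for them. Compare their means across chains and move on if they agree. Inclusion indicators and total richness need more care: with a Beta(0.001, 1) prior on omega and almost no species missed, they can mix very slowly even in long runs. Vary the starting indicators and inspect each chain's richness trace, since chains stuck at the observed count can look precise. Report any persistent sticking.

Launch the longer run today, with the scaling checked, while you investigate. Aim for R-hat below 1.05, ideally 1.01, and effective sample sizes above 400 for everything you report. If it still fails after a week, give the quadratics one shared coefficient each, or drop augmentation if total richness isn't central to the paper.

In your response, give the run settings, maximum R-hat and minimum effective sample size by parameter group, and any model changes. Regenerate all results from the final run and say whether the conclusions moved.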